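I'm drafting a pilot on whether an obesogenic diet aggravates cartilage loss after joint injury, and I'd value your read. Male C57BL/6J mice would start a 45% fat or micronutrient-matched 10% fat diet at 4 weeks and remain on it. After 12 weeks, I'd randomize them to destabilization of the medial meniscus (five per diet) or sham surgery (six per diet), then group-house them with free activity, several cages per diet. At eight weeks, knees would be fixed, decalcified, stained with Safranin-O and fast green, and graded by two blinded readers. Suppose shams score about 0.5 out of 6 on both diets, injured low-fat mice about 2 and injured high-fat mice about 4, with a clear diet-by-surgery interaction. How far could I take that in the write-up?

The obvious reading is that the diet worsens cartilage damage after injury. Injury adds about 1.5 points on the low-fat diet and 3.5 on the high-fat diet, while the shams show that diet alone has done little to the cartilage by this age.

What could undo that? I wonder whether destabilization changes activity or feeding enough that injured mice end up at different weights from their shams. To explain the interaction, it would have to cause substantial extra gain specifically in the injured high-fat mice. But mice generally walk and feed normally within days of this operation, and shams share the anesthesia, incision and recovery. Any remaining difference is probably a gram or two, against a diet gap of very roughly ten grams, much of it established before randomization. That is a poor candidate for two extra grades of damage, and routine body weights will document it.

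The design also has blinded scoring and several cages per diet, so I would be comfortable writing that a 45% fat diet aggravated post-traumatic cartilage damage in male C57BL/6J mice eight weeks after destabilization. Show the individual scores and give the interaction with its confidence interval, accounting for cage. With five injured mice per diet, the size of the effect is a pilot estimate, and whether loading or metabolism drives it is a question for the follow-up. The straightforward reading holds.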